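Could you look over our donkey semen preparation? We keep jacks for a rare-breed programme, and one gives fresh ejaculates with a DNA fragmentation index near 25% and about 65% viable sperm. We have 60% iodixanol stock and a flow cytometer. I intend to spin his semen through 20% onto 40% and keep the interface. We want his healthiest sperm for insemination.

Calling that band healthy could pass off damaged sperm as selected ones. In stallions, dead and DNA-fragmented cells also float on 40%, and the separating concentration is about 30%.

Donkey boundaries need calibrating. Spin semen over single layers of 20–60%, and take the lowest concentration where passage levels off as your cushion. Test lighter layers to bracket the intact sperm, measuring fragmentation, viability and morphology above and below each. Then load semen at the denser boundary, between the cushion and the lighter boundary. Spin, collect the upper interface, and compare it with unprocessed semen.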